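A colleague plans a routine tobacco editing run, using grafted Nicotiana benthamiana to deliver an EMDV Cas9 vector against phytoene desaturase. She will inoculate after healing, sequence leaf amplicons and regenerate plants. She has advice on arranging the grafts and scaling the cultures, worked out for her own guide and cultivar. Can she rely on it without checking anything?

She can rely on the orientation with no pilot comparison. In this system, tobacco serving as the rootstock has roughly triple the leaf editing it would have as the scion, whatever the cause. The shoot allowance is a minimum, because regenerants are edited only about half as often as the leaves suggest. A 40% leaf reading would mean about one edited shoot in five. She should graft N. benthamiana onto tobacco, inoculate the healed scion, raise at least twice the shoots the reading implies, and let her first 20–30 genotypes set the final number.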